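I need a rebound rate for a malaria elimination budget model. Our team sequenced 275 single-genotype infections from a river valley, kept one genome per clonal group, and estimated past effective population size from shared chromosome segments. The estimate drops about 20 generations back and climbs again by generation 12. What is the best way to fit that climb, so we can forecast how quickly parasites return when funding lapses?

The usual approach is to regress log population size on time along the rising limb, but that assumes the climb happened. IBDNe can draw such a valley from a smooth history, partly because of segments whose common ancestor lived less than 1.5 generations ago. Siblings carry these, and they survived your clone filter.

Although segments from g generations ago average 50/g cM, the valley need not come from bad calls near 2.5 cM. It can appear with accurate calls too. Raising the cutoff to 4 cM preserves the sibling segments and makes older estimates less certain or too low.

In simulations, stripping out the youngest segments fills in much of the valley. You lack segment ages, so you can only approximate this. Using hmmIBD calls of at least 2 cM, compute each pair's shared fraction of the genetic map. Remove one member of pairs above 0.5, then 0.35, then 0.25, refitting each time. Labs have had mixed results, and this unvalidated pruning can inflate recent estimates, so test it on matched simulations.

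Give your modelers the overall trend, and fit a rebound only if independent surveillance supports one.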